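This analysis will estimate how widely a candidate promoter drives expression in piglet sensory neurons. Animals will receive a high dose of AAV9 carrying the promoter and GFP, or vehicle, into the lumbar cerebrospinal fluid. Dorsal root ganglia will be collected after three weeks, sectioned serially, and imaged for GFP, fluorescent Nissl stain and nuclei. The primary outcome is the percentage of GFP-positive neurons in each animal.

These percentages come from neurons that both survive and take up the counterstain. In mice, heavy transduction can compromise both, so Nissl-only selection can understate expression and conceal injury. Because this may differ in piglets, we will check directly. After blinded Nissl outlining, readers will search GFP images for overlooked positive neurons with identifiable nuclei and add them to numerator and denominator. Both estimates will be reported. Adjacent hematoxylin and eosin sections will be scored blind for mononuclear cells and satellite cell nodules, and any lesions will restrict our conclusions to surviving neurons.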